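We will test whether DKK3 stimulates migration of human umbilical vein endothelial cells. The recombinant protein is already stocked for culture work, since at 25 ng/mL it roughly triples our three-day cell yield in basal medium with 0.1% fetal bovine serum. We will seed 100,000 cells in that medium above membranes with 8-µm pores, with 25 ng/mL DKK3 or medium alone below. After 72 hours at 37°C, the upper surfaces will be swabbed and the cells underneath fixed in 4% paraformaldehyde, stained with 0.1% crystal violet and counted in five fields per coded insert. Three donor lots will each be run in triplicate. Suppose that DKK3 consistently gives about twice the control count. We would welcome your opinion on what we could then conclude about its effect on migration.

Let's follow one endothelial cell through the insert. It has just been detached and put into 0.1% serum, with very little to keep it alive or cycling. Over the first few hours it attaches, senses any DKK3 coming through the pores, and may crawl underneath. Meanwhile DKK3 diffuses upward, so the gradient weakens, and for much of the run our cell is probably bathed in it on either side of the membrane.

Now it waits for nearly three more days. In a control well it is starving, and may well die and detach before we fix it. In a DKK3 well it has the same dose, medium and time that we already know triple cell yield, whether through division, survival or both. If it stays above, it adds to the pool that can cross. If it has crossed, it and any daughters are counted. Crystal violet cannot tell us which cells arrived and which were born there.

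How large must that effect be to mislead us? Suppose 100 cells cross in each condition. If the controls dwindle to 60 while the treated cells reach 120, we get our doubling with identical migration. That needs only a twofold advantage, and we have already seen about threefold. We cannot simply divide by three either, because exposure and crossing times vary, and growth on the membrane may differ from growth on plastic.

So we could conclude that DKK3 increases the number of cells underneath at 72 hours, but not that it stimulates migration. Growth or survival could explain the whole result. We should count at roughly 4 to 6 hours, checking in parallel wells that attachment and viable cell numbers still match. Adding a condition with equal DKK3 on both sides would separate directional attraction from general motility. Blocking division alone would not suffice, since the survival advantage could remain.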